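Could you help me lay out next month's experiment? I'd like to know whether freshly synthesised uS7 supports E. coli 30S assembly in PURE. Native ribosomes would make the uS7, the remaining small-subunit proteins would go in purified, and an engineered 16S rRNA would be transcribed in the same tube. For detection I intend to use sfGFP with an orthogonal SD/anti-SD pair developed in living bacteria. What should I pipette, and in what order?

Begin by finding out whether your native ribosomes translate that reporter, because everything else depends on it. Results in PURE differ between laboratories, from no measurable leak to about 10% of normal expression. A small yield of new subunits could look just like that.

1. With no engineered rRNA present, run the orthogonal reporter and a normal-SD version using 0.03 µM native 30S and 0.3 µM 50S. Add a no-30S blank, and do all three in triplicate. Subtract the blank from both reporter readings and divide orthogonal by normal to get the fractional leak.

2. If the orthogonal wells sit at background, retain your pair, provided matched subunits give signal.

3. If they sit above it, one remedy is to replace the standard strong SD and the engineered rRNA's anti-SD with their complements. For reconstituted E. coli subunits making sfGFP in PUREfrex 2.0, this reduces leak about fourfold, to near background. Repeat step 1 on the new reporter, since the ranking of pairs against native subunits is unsettled. Expect better discrimination, though other pairs are brighter. The complemented subunits also read other SDs, which is acceptable because you only need wild-type ribosomes to ignore the reporter.

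4. Build the assembly reaction from 20 nM engineered 16S template, 2 nM matching sfGFP template, 0.5 µM of each small-subunit protein, and the native subunit concentrations in step 1. Make sure bS1 is included at 0.5 µM, as the complemented pair relies heavily on it. This complete mix is your positive control.

5. For the test, replace purified uS7 with 4 nM of its normal-SD template. Prepare a twin reaction with neither the protein nor its template.

6. Allow 2 h for uS7 expression before starting rRNA transcription, treating the twin identically. Then follow fluorescence for 4 h at 37 °C.

Conclude that fresh uS7 supports assembly when, with a reporter that passed step 1, the templated reaction rises clearly above its twin.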